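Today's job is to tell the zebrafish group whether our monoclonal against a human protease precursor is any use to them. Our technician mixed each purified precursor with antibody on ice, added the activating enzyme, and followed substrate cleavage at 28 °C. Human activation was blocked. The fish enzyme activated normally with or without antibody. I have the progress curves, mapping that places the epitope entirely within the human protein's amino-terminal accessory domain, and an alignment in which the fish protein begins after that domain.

Proteolytic activation can't be undone, so I should think about whether the antibody had a fair chance to bind first. When an ortholog carries the epitope but binds it slowly, a cold pre-incubation can leave it free, and activation wins the race. If the fish protein had the same surface with a substitution or two, I would pre-incubate at 28 °C before giving any verdict.

The alignment settles it, though. The fish protein lacks the whole domain that this antibody recognizes. Warmth can speed binding to an existing site, but it can't supply a missing one. The negative result is what the mapping predicts, and I see no reason to spend protein on a warm repeat.

I'll do the normal analysis, subtracting the blanks without activator and comparing cleavage rates with and without antibody for each species. My reply will say that the antibody did not inhibit the zebrafish precursor under our stated conditions and that its epitope is absent. They should look for a reagent raised against their own protein.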